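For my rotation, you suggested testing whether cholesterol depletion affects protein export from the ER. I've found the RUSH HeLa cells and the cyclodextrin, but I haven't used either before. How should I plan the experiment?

Start with a fixed-cell time course comparing untreated, depleted and cholesterol-restored cells. RUSH holds the reporter in the ER until you add biotin, so you can time its arrival at the Golgi.

1. Check which reporter the cells carry and that your cyclodextrin is methyl-beta-cyclodextrin (MβCD). Grow them on coverslips to about 70% confluence in DMEM, which lacks biotin. Use dialysed serum if cargo leaks out early.

2. Test release alone first. Add 40 µM biotin at 37°C and fix in 4% paraformaldehyde at 0, 10, 20, 30 and 60 minutes. Many reporters reach the Golgi in 10 to 20 minutes.

3. Find a tolerable dose by trying 2.5, 5 and 10 mM fresh MβCD for 30 minutes at 37°C in serum-free medium, since serum supplies cholesterol. Confirm depletion with filipin or an Amplex Red assay, and choose the lowest effective dose that leaves cells spread. Wash gently, as they detach easily.

4. For the experiment, deplete, wash and release in serum-free medium, treating controls identically. For rescue, give depleted cells cholesterol-loaded MβCD for 30 to 60 minutes before release, with matched waits for the other groups. Include no-biotin and brefeldin A (5 µg/ml) controls.

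5. Stain for GM130 and measure the fraction of each cell's reporter in the Golgi, keeping imaging settings constant. Aim for 30 to 50 cells per time point on three separate days, treating each day as one replicate.

A slower early Golgi rise, with lingering ER signal and reversal by cholesterol, would suggest an export defect. Late Golgi accumulation alone suggests a block further along.

RUSH timing also includes biotin uptake and unhooking, which depletion might slow. If you see a delay, check whether more biotin shrinks it. Before calling it a general export defect, confirm with a cargo released another way, such as a self-aggregating FKBP fusion, and an endogenous cargo needing no trigger. Another RUSH reporter would share the same weakness.

MβCD extracts mainly from the plasma membrane, so a negative result doesn't exclude a role for ER cholesterol. In that case, try overnight lipoprotein-deficient serum with a statin and about 50 µM mevalonate to preserve essential isoprenoids.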